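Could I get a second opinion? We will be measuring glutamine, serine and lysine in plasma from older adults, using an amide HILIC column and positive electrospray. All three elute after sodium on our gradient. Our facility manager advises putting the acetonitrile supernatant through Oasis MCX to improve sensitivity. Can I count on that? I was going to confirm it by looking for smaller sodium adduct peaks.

Yes, it works in this system. It reduces the sodium cluster peak more than tenfold and raises most protonated signals, mainly near the sodium and potassium bands, some roughly two- to sixfold.

Your confirmation needs changing, though. Most amino acids that follow sodium show increased [M+2Na−H]⁺ areas after this cleanup, so expect bigger adducts. Use the cluster at m/z 226.95 to see how much sodium has gone. For each of your three targets, compare absolute protonated areas with and without cleanup, then do likewise for the adduct. Keep MCX when the targets gain, however much their adducts climb.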